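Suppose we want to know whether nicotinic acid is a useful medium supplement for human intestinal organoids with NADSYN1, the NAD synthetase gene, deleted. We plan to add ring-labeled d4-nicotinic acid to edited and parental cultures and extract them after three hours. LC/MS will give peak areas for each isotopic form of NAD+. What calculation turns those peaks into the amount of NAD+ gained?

Begin with what a peak represents. After natural-abundance correction, calibration against standards and normalization to sample mass, M+0 gives the unlabeled amount U, and M+1 through M+4 sum to the labeled amount L. The pool is T = U + L.

A culture given vehicle contains no tracer, so T(vehicle) = U(vehicle). A treated culture contains T(dosed) = U(dosed) + L(dosed). Subtracting group means within one genotype gives:

ΔT = L(dosed) + [U(dosed) − U(vehicle)] = L(dosed) + ΔU.

Labeled NAD+ therefore equals the gain only when ΔU is zero. Nothing in the measurement guarantees that, since the label reports only where a molecule's ring came from. In intestinal tissue lacking the synthetase, ΔU can account for most of the gain, which is reason to measure it in these organoids.

The equation also dictates the design: ΔU requires vehicle cultures of each line. If that term dominates, the added NAD+ mostly lacks the supplied ring, although no term identifies an enzyme.

Run the vehicle wells, estimate all three terms with confidence intervals, and report ΔT as the amount gained.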